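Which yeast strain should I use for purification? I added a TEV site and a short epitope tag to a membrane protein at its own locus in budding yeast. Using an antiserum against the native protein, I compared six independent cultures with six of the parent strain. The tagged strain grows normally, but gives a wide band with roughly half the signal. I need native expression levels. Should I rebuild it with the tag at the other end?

Use your TEV site before rebuilding anything. Short tags sometimes smear a protein and make it blot poorly, so untreated extracts cannot tell you whether any is missing.

Break the cells cold, leaving out SDS and cysteine-alkylating inhibitors. Prepare plus-TEV and minus-TEV portions from every culture of both strains. Try an hour at 30°C with 1 µg protease per 50 µg protein, at pH 8 with 1 mM DTT. Add time or enzyme until the tag is gone from the protein and one band sits near the parental position. Only then denature, and run the lot together. Your antiserum must recognize the retained portion.

Measure each full band region relative to loading. Work out mean tagged signal divided by mean parental signal for each treatment, with confidence intervals across cultures, and make sure TEV leaves the parent's signal alone.

Keep the strain if the cleaved ratio is about one, and consider rebuilding if it stays low. Evidence for this artifact is narrow and offers no correction factor, so check independently, for example by immunofluorescence against the native protein.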